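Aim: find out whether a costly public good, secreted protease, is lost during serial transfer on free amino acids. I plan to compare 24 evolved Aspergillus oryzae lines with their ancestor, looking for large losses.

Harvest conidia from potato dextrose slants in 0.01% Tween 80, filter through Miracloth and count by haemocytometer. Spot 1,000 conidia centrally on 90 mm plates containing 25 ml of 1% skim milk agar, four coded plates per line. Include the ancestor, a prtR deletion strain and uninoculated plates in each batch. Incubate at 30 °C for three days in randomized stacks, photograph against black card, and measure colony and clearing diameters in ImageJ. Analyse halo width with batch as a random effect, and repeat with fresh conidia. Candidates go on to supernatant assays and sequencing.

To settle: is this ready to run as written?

A halo only appears if clearing travels ahead of the colony, so I need to compare those two speeds. Aspergillus oryzae at 30 °C might advance roughly 4 to 6 mm per day, giving a colony around 25 to 35 mm across by day three. A protease in agar might have a diffusion coefficient of roughly 4 square millimetres per day. Dividing that by the speed of the edge suggests that enzyme keeps only about a millimetre ahead, and it still needs time to digest the casein. Much of the clearing could therefore lie beneath the mycelium, leaving even the ancestor with a thin rim or none.

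That would also confound the comparison. Serial transfer can change radial growth, so a faster line could overrun its clearing and look deficient, while a slower line with reduced secretion could retain a respectable halo. Subtracting colony diameter does not remove this effect. The prtR deletion would reveal a poor measuring range, but only after the batch had been run, and supernatant assays on candidates would not recover missed lines.

Other worries seem smaller to me. The colonies should remain well inside a 90 mm plate, and roughly 90 mg of milk protein will not be cleared across the whole dish. Milk supplies little free amino acid or readily used glucose, so strong repression is unlikely. The trace of Tween is negligible, and modest counting errors among a thousand conidia should barely shift the colony edge.

I would not run it quite as written, because I am fairly confident that halo width risks reflecting spreading as much as secretion. My one change is to restrict colony expansion by adding Triton X-100 to the agar, starting at roughly 0.1%. As a precaution, since detergent can affect germination and milk opacity, first test that medium with the ancestor, the deletion strain and uninoculated plates, and screen the 24 lines once the ancestor gives a broad, clearly distinguishable halo.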